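Microscopists examining a retrieved brain implant tend to assume that attached collagen means scarring. Normal surface membrane also contains collagen, however, and may come out with the device, raising the fibrosis score.

Pathologists can similarly overrate proliferation in canine mast cell tumours, because the brown stain for dividing cells also colours inflammatory bystanders. Both measurements pool different things that give one signal.

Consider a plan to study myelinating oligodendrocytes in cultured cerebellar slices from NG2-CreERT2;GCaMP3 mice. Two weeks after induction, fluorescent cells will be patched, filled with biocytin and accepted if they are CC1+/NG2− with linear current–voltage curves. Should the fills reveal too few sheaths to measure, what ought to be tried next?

The acceptance rule also pools two things. Premyelinating oligodendrocytes satisfy it, as membrane and bystanders satisfy theirs, so good fills of young cells might be dismissed as bad fills of mature ones.

Here the intended cells may also be hidden. In acute cortical slices, GCaMP3 dims with maturation, leaving mainly premyelinating cells among those accepted, even after three months. Cultures may behave likewise, so longer incubation is no assured cure.

First stain the filled slices for myelin basic protein. Negative branches beside stained myelin at equal depth indicate differentiating cells. Next compare native fluorescence with anti-GFP amplification. If sheath-bearing cells are revealed only by the antibody, change to a reporter whose brightness in mature cells has been verified.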